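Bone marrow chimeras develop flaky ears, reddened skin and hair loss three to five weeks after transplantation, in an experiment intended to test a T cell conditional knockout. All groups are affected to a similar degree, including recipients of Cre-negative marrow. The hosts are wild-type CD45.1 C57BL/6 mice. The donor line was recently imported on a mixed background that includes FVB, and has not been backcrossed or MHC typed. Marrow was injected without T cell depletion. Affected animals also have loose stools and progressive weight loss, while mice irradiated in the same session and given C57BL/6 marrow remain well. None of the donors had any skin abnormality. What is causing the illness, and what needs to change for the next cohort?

This is most likely graft-versus-host disease. FVB is H-2q and C57BL/6 is H-2b, so mature T cells in the undepleted marrow can attack MHC-mismatched hosts. The timing, skin and gut signs, and healthy B6 marrow recipients all fit, while disease with Cre-negative marrow argues against the knockout.

To confirm, take skin, intestine and liver for histology, looking for epithelial apoptosis and lymphocytic infiltrates, and type donor blood for H-2Kb and H-2Kq. Involve the vet now and apply your weight loss endpoints. This cohort cannot give an interpretable knockout phenotype.

The lasting fix is backcrossing to B6, traditionally for ten generations or about five with marker-assisted selection. Select H-2b/b breeders early, remembering that minor antigen mismatches can still cause disease. Check CD45 alleles too, because FVB carries CD45.1, which could make donor cells look like host cells.

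If you cannot wait, use H-2b/b donors, deplete T cells with CD90 or CD4 plus CD8 beads, and inject about five million cells. FVB carries Thy1.1, so CD90.2 beads alone may miss them. Verify depletion by flow, aiming for under about 0.1% T cells, use Cre-negative littermate donors as controls, and follow a small pilot for eight weeks. If no donors are H-2b/b, breed one more generation or two before transplanting.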